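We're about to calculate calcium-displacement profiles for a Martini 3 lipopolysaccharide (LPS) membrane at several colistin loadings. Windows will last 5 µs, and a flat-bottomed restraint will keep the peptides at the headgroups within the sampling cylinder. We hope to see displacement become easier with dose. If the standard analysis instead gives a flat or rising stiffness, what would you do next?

One would normally wonder whether the peptides had wandered off the patch, but your restraint prevents that. What remains open is whether dose changes more than one thing. When a simulation drags a dense assembly away from equilibrium, the assembly may seize up, and the amount of additive may decide how soon. A dose series then doubles as a series of physical states, although the horizontal axes all look alike.

In Martini 2, removing calcium can turn the LPS headgroup zone glassy, along with its ions and water. The more colistin there is, the milder the depletion needed, which may reverse the apparent effect on the profile. Martini 3 has different interactions, and you shouldn't assume that it inherits this behaviour. If it does, however, your high doses would probably look too resistant to calcium loss, and you might reject a real effect.

I would settle that first, window by window. Take an equal interval from each, such as the last microsecond, and produce separate time-averaged lateral densities for calcium, LPS core and headgroup water. Mobile water should give a haze, and frozen water distinct spots. Calculate the lipid A phosphates' root mean square fluctuations as well, and compare them with an unbiased membrane lacking colistin. Repeat on an early block to see when any freezing develops. If everything stays mobile, this explanation is excluded. Otherwise, shade the frozen ranges on the profiles, and draw conclusions about displacement only where no dose is shaded.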